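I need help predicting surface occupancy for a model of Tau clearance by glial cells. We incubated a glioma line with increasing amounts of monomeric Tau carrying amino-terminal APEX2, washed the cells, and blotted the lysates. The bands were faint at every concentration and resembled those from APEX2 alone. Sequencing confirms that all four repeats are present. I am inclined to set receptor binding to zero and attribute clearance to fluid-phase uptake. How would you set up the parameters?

Normally one fits the probe's binding curve and assigns the result to the native protein, but that assumes the tag is harmless. APEX2 on Tau's amino terminus can remove detectable surface binding even with every repeat present. Your zero may describe only the construct, and every clearance prediction would inherit the error.

Leave that parameter open and purify a carboxy-terminal fusion. Test it beside your present protein and unfused APEX2 in an equimolar series extending below and above 200 nM. Use serum-free medium for 30 minutes at 4 °C, follow with cold washes, and include input lanes on the blot. For each concentration, compute net binding = fusion signal − unfused enzyme signal.

If only the new fusion shows increasing net binding, retain a surface-binding term and base further quantitative measurements on that probe. If neither does, try untagged Tau before accepting zero. Simply adding more of the old protein is no dependable remedy.

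Obstruction of an amino-terminal binding region is the likely explanation, although direct proof is lacking. The comparison will show whether orientation matters in your line.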